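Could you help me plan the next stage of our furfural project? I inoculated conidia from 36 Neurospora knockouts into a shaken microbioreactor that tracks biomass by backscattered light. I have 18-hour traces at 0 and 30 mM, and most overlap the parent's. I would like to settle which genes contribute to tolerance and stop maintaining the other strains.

Early optical readings of submerged conidia do not directly measure sustained hyphal extension, so a normal trace can hide sensitivity on agar. Evidence for this gap is limited, so check it with your instrument. Keep all 36 strains and test them in triplicate in both formats, adding a strong dose near 60 mM. Measure colony radii over several days, waiting out any initial stall. Score lag, liquid inhibition and extension separately, each against untreated growth and the parent. Retire only strains that show no sensitivity in both formats.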